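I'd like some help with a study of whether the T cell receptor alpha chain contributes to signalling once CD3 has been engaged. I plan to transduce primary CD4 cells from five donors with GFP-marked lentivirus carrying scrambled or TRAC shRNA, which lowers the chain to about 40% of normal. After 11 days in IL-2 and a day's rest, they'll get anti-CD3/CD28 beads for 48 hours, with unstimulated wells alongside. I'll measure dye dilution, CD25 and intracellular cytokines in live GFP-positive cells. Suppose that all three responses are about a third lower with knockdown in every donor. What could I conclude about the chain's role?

The obvious reading is that the alpha chain helps transmit the signal, since the beads bypass antigen recognition and the responses still fall.

That depends on both groups offering the beads the same amount of CD3, which is unlikely. The alpha chain is needed to assemble the complete receptor, and incomplete complexes are retained inside the cell or degraded. Reducing it to 40% for this long should therefore lower surface CD3 too. CD28 has no such dependence, but fewer engaged CD3 complexes could readily reduce proliferation, CD25 and cytokines by a third, even if each complex signalled normally. Agreement across donors would not separate these explanations.

Stain for surface CD3 before stimulation, then compare responses at matched CD3 levels, ideally by sorting with a non-activating Fab. PMA plus ionomycin would check that the downstream machinery is intact.

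As designed, you could conclude that normal alpha chain expression is needed for a full response, most likely by maintaining surface receptor. You could not assign it a signalling role after CD3 engagement.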